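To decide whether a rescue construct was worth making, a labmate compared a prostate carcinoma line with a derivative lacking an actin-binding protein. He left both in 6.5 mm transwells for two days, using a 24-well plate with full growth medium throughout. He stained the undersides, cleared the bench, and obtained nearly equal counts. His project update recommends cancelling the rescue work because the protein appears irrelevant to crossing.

I would postpone that decision. Equal staining shows only that similar numbers remained on the membranes. Losing an actin-binding protein may loosen attachment, so additional knockout cells could have crossed and dropped into the wells he cleared away.

He should rerun with matched serum, harvest separate wells on days one, two, and three, and keep everything beneath the inserts. Alongside the underside count, he needs viable cells pelleted from the lower medium and cells on the plastic. For the latter, he should fix with 70% ethanol, wash twice gently in PBS, and score about eight random 100× fields. Cells per cm² become totals when multiplied by 1.9 for the floor or 0.33 for the membrane.

The decision should rest on underside, floor, and floating cells added together, with each also shown separately. A knockout excess that survives viability checks and a nonlethal mitomycin C division block would be a phenotype worth rescuing. If the totals also match, his recommendation has proper support.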